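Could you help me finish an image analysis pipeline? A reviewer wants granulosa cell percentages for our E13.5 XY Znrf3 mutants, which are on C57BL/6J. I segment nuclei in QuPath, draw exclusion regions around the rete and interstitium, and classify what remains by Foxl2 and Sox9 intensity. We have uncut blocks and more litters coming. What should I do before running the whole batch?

In this mutant, the Foxl2-positive, Sox9-negative class contains feminised supporting-like cells as well as granulosa cells. That population is greatly enlarged and seems to extend into the ovarian poles, outside your exclusion regions. Your percentage will probably run high, although the size of the error in sections is unknown.

Cut fresh sections and stain Foxl2, Sox9, Pax8 and Nr5a1 together. Check Pax8 in the mesonephric tubules, but derive the classifier's cutoff from negative-control background. A cutoff tuned to bright tubules would miss the Pax8-low, Foxl2-rich cells you most need to catch.

Export counts for each pole, the centre and the mesonephric border. Label Foxl2/Pax8 nuclei "possible supporting-like" and Foxl2 nuclei without Pax8 or Sox9 "candidate granulosa". Give the reviewer 100 × candidates / gonadal somatic cells, together with the version using every Foxl2-positive, Sox9-negative nucleus.

Describe both as provisional, because this classification is unvalidated and no known marker fully resolves the two types. For actual proportions, use the coming litters for single-cell RNA sequencing of individual gonads, cluster them with XX and XY littermate controls, and tally granulosa, supporting-like and precursor cells separately.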